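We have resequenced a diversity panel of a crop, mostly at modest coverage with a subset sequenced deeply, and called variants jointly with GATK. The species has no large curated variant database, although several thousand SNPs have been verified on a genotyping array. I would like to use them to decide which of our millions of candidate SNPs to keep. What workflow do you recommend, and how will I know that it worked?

Use variant quality score recalibration (VQSR), trusting only those array markers that are well called in your own data.

It is tempting to supply the whole array. However, some real polymorphisms will have ambiguous mapping or strand bias in your reads, and VQSR will take those as examples of good calls. A 99.9% tranche can also discard only one truth site in a thousand. If several percent look like artifacts, the cutoff sinks to accommodate them, and many probable errors pass too.

First, prepare the resource. Take the annotated records at the array positions from your raw joint calls. Reject any with QD below 2, FS above 60, MQ below 40 or SOR above 3. Inspect the distributions to see that these limits are sensible, and note how many markers are left.

Second, enter that subset in VariantRecalibrator as both training and truth. The prior is −10 log10(1 − p), or about 13 for 95% confidence.

Third, fit the model to the complete, unfiltered SNP callset, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Apply it at 99.9% sensitivity.

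Fourth, test the outcome, because this workflow has had little direct validation. From the deep samples, assemble benchmark SNPs that pass hard filters, lack missing genotypes and carry at least two copies of the minor allele. For inbreds, cap heterozygosity at 20%. Then filter the cohort in two other ways, by hard filters alone and by VQSR with the entire array. Set aside SNPs that all three approaches accept, and see whose remaining SNPs best match the benchmark's principal component clusters and linkage disequilibrium decay. If yours give diffuse clusters or faster decay, tighten the tranche. The benchmark relies on hard filters, so treat agreement as suggestive.

If your panel is extremely divergent, expect little advantage over simple hard filtering.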